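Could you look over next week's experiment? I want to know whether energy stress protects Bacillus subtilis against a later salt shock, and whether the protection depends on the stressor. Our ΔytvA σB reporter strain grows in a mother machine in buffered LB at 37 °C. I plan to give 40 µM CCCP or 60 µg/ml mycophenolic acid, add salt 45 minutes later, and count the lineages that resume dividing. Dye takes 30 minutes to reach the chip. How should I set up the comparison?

Give the mycophenolic acid lane most of a working day before adding salt. Its reporter signal takes around 190 minutes to become half-maximal and is then sustained, whereas CCCP takes around 20 and soon wanes. At 45 minutes you would be comparing primed cells with barely induced ones.

Your rig may differ, so try each drug without salt first, after 10–12 hours of growth. Follow mycophenolic acid for ten hours or longer at ten-minute intervals. Calculate (mean − baseline)/(maximum − baseline), and schedule salt for when that holds above 0.9, erring late. In the CCCP lane, aim precisely at the peak.

If eight hours proves suitable, switch pumps at −30 and +450 minutes, so that the drug arrives at 0 and salt at +480. Check that +430 to +470 is flat, then score each lineage as its average there minus baseline.

Include time-matched DMSO and ΔrsbP lanes and track elongation, as nucleotide starvation itself could affect salt tolerance. Decide exclusions using only pre-salt images.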